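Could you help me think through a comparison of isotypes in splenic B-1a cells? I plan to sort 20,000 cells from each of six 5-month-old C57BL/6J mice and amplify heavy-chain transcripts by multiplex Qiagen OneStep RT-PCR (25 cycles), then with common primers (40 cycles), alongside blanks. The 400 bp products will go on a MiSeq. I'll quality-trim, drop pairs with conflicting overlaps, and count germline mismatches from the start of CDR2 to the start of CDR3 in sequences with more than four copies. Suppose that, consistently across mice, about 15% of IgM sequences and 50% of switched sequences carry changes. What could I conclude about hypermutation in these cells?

The main thing to weigh is whether amplification could create these changes. Sixty-five cycles sounds alarming, but the reactions plateau, so there are perhaps 30 effective doublings. Over a window of roughly 130 bases, at a few errors per 100,000 bases per doubling, something like 10% of final molecules could carry an error. Most will be scattered, rare variants that your copy threshold removes, while the overlap check deals with most sequencing errors. Reverse transcription and early PCR errors can survive, and the blanks won't measure those.

That background could account for some of the IgM figure, but it is far too small to put changes in half of the switched molecules. Both classes go through the same enzymes and are scored over the same region, so their error rates per molecule should be similar. Calculate the percentages by reads as well as by unique sequences, so that minor variants of an abundant transcript don't get undue weight. Germline polymorphism is a poor explanation in an inbred strain with well-characterized V genes.

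You could therefore conclude that the sorted B-1a population has undergone somatic hypermutation, and that it is concentrated in class-switched cells, as expected when both processes depend on AID. The IgM repertoire is largely germline across this window, with 15% best read as an upper estimate, while roughly half of the switched sequences are mutated.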